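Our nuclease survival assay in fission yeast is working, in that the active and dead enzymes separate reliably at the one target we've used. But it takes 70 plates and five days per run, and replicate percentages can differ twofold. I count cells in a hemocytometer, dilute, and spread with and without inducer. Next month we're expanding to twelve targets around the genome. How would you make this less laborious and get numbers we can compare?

I'd replace the spread plates with spotted dilutions made in a 96-well plate, and use OD instead of the hemocytometer. Survival is the ratio of colonies with and without inducer from the same suspension, so the starting cell count cancels out and only needs to put you in a countable range.

Grow cultures to mid-log phase, adjust to about OD600 0.2, and make six fivefold dilutions with a multichannel pipette, mixing well and changing tips at each step. Spot 10 µL from the same wells onto well-dried rectangular plates with and without inducer. Twelve targets with active and dead enzymes then fit on four plates per biological replicate, or about twenty for three replicates with duplicate spots, plus controls. Photograph them before colonies merge, usually after two to three days, and check again later for slow survivors.

Some of your twofold scatter may simply be counting noise. A count of 25 colonies carries about 20% error, and a ratio compounds that. Aim for at least 100 colonies per condition, summed over extra spots, or run 20 µL drops down a tilted plate to give them more room. Keep a full spread plate for targets with very low survival. Use three independent transformants per target, since expression differences and early nuclease-resistant mutants can each skew a culture, and keep the nuclease repressed until plating.

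To compare targets, divide each induced/uninduced ratio by the matching dead-enzyme ratio and analyze the log values. Include your original target in every run to reveal day effects, and run replicates on different days. Bear in mind that survival reflects both cutting and repair, so check surprising targets by qPCR across the site soon after induction.

Choose targets with essential genes on both sides and no nearby flanking direct repeats. Beyond the last essential gene on an arm, nearly every cut cell may survive, because the tip is dispensable and degradation can reach a repeat that recombines to supply a new end. An efficient nuclease then looks inactive. If you need such a target, score loss of a distal marker instead, confirming loss by PCR and validating against measured cutting.

Before next month, run the old and new methods side by side on your existing target. If you only need a ranking, 96-well growth curves are quicker still, although they mix growth delay with death and miss rare survivors.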